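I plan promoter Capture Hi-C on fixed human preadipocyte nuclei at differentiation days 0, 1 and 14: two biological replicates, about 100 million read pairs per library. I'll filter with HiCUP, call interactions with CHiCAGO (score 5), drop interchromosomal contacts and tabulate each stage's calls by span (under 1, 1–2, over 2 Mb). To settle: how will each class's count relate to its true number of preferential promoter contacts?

I first picture the reads available per fragment pair. With roughly 20,000 baits, filtering leaves perhaps a few thousand pairs per bait, concentrated nearby. Short-range contacts can collect tens of reads, whereas background beyond 2 Mb is well below one read per pair. A true fivefold enrichment there will usually yield nothing callable.

Could noise supply calls instead? CHiCAGO models distance and penalises remote pairs, which suppresses most chance hits. Still, a handful of reads can pass, and there are hundreds of millions of distant candidates. Even rare fluctuations or artefacts could matter against the few real contacts recovered, and a score of 5 does not guarantee a false discovery rate within each class.

I therefore expect the count under 1 Mb to be mostly real but incomplete, and the 1–2 Mb count to be a more severe underestimate. Beyond 2 Mb, most true contacts will be missed and an appreciable share of calls may be spurious, so that count will not estimate the true number. I would match depth across stages, inspect supporting reads in each replicate, and pool distant fragments into larger bins before interpreting that class.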